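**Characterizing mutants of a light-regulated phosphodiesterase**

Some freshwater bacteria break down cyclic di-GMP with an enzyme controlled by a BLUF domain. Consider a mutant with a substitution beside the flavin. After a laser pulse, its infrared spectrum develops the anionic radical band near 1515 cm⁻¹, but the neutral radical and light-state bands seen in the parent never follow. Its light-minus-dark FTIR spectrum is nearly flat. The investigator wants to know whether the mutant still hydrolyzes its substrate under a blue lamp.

The answer requires measuring hydrolysis under that lamp. Although the two spectra seem to corroborate each other, each can miss a working enzyme. A pulse experiment reports the yield of one excitation, while a lamp supplies repeated chances to enter a state that may last for seconds. Difference FTIR records only change, so molecules already in the active conformation in darkness subtract away.

Begin by comparing visible spectra in darkness and during sustained illumination. A flavin red shift of even a few nanometers hints at surviving function. Whatever the outcome, measure initial rates for mutant and parent over a range of substrate concentrations, both in darkness and in continuous light. Fit v = kcat[E][S]/(KM + [S]) and report kcat, KM and kcat/KM, since a lower KM can offset slower turnover. Compare absolute dark rates as well, because an elevated rate suggests a pre-activated population.

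The evidence for such hidden activity is narrow and comes from a cyclase. Only the rate measurements can show whether this phosphodiesterase behaves similarly.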